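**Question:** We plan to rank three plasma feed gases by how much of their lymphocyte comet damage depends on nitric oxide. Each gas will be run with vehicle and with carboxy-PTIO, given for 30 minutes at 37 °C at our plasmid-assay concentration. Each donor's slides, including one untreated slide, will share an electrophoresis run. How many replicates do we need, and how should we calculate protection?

**Best answer:** Most people would worry about variation between electrophoresis runs, but your comparisons all sit within a run. What matters more is that differently pretreated cells share one baseline. If a pretreatment is itself injurious, it adds a bias that replication cannot remove. Here, all three gases could seem independent of nitric oxide.

Although carboxy-PTIO shields naked DNA, it can put lymphocytes at around 60% damage with or without plasma. Reports from other cells and assays are mixed, so screen it on your unexposed lymphocytes first.

Then run at least three independent experiments, with scavenger and vehicle each at zero and several exposures. Plot raw scores. If both baselines are low and similar, protection is 1 − (S − S₀)/(V − V₀), where S and V are exposed scavenger and vehicle scores, and S₀ and V₀ their unexposed values. A high, flat curve would falsely score as complete protection, so if S₀ is raised, find a harmless, effective concentration or another scavenger before calculating.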